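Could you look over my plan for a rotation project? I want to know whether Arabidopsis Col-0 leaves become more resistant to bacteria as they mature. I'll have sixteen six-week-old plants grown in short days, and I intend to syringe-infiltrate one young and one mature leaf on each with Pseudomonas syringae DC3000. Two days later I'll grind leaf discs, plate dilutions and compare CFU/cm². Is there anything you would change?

Wild-type DC3000 can reach similar levels in young and mature Col-0 leaves even when a coronatine-deficient mutant grows more in the young ones. Your plan could therefore miss a real difference in resistance. Labs get differing results, so test this in your plants by infiltrating the mutant and its parent separately, each at OD600 0.0002. Count at day zero to confirm equal delivery, then at 48 hours. For each strain, subtract mature from young mean log₁₀ CFU/cm², and test the age × strain interaction. If the mutant's gap is clearly larger, keep and report both strains.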